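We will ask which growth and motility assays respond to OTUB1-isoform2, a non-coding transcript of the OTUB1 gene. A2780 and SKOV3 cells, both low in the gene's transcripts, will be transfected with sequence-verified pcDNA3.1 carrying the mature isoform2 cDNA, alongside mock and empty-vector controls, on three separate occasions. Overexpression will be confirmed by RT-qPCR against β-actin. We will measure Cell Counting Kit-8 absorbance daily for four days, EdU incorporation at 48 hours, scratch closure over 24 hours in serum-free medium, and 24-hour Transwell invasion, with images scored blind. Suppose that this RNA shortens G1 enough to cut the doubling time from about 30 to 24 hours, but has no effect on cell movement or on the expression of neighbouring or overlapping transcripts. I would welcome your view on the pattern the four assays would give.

Isoform2 shares a gene with the protein-coding OTUB1 transcript, so a specialist would ask whether the plasmid might also raise OTUB1 protein and produce effects wrongly credited to the RNA. Here it has no evident route to do so. The verified insert is the mature non-coding cDNA, which cannot be respliced to supply missing coding sequence, and your premise excludes effects on overlapping transcripts. The pattern should therefore follow from the shorter cell cycle.

Cell Counting Kit-8 absorbance should diverge progressively from both controls. Relative cell number would be roughly 1.15-fold after one day, 1.3-fold after two and 1.7-fold after four, if the whole population sustained the faster rate. Incomplete transfection, plasmid loss or confluence would narrow those gaps.

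EdU incorporation should also rise. With G1 shortened and S phase unchanged, a larger share of cells is replicating at any moment, so a labelled fraction of 30% might become roughly 37 to 40%.

Scratch closure should be essentially unchanged, since movement is unaffected and serum-free medium suppresses division over the 24 hours. Transwell invasion should likewise show little or no difference when equal numbers are seeded. Even unrestricted growth would add only about 15% more cells in that time, which is comparable to ordinary scatter in this assay.

In both lines, expect the two growth assays to respond and the two motility assays to stay close to their controls.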